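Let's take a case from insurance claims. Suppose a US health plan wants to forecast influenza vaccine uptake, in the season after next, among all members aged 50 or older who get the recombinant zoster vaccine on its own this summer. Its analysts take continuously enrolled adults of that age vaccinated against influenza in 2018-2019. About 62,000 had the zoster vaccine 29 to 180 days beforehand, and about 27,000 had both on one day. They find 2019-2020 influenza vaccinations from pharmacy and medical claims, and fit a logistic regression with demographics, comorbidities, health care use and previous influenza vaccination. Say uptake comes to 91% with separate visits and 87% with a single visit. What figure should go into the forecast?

We should use neither figure. We need a new estimate, and it will probably be well below 91%.

The 91% is tempting because it comes from people who had the zoster vaccine on its own. But we have to ask how they entered the study. Every one of them went on to get an influenza vaccine within 180 days. Anyone who never takes influenza vaccine, or who was put off by a rough reaction to the zoster shot, was left out. We have therefore measured how often proven vaccinators come back, whereas our forecast covers all summer zoster recipients.

Could the omitted people be too few to matter? That is unlikely, since many older adults skip influenza vaccination, and skipping one year strongly predicts skipping the next. As a rough illustration, if a quarter of our members skip the coming season and only 30% of those are vaccinated the season after, overall uptake is 0.75 × 91% + 0.25 × 30%, or about 76%. Regression cannot recover people who were never in the data. The same selection may also contribute to the four-point gap, because same-day recipients never had to return after experiencing the zoster vaccine.

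We should go back to the claims, take everyone aged 50 or older who had the zoster vaccine alone in summer 2018, regardless of later influenza vaccination, and measure their 2019-2020 uptake. That figure, adjusted for current membership and recent trends, belongs in the forecast.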